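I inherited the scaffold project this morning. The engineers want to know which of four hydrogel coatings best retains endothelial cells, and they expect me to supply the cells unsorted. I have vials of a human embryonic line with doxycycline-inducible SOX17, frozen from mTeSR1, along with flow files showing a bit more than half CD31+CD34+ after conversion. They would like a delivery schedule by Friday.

First I need to put several passages in E8 on the calendar, ahead of any doxycycline. Inducing straight after recovery would be quicker, but a coating might then score well by holding unconverted cells. Growth in albumin-free E8 could bring me to around 90% purity, and I cannot count on more FGF2 to do that.

I will thaw into mTeSR1 with Y-27632 overnight, switch after recovery and allow three passages, although nobody has established the minimum. Since the benefit is known from only one line in one laboratory, I will carry a sister culture in mTeSR1 and treat it identically from day 0.

Both get Advanced DMEM/F12, GlutaMAX, ascorbic acid and 500 ng/mL doxycycline for five days. On day 2, I replate more thinly and start 25 ng/mL FGF2, which stays until harvest. Across days 5–8, I will compare CD31/CD34 and VE-cadherin. I must include CD31, because the other two can appear in incompletely converted cells.

The engineers get the purer preparation, with a note that these markers do not prove it can form perfusable vessels.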